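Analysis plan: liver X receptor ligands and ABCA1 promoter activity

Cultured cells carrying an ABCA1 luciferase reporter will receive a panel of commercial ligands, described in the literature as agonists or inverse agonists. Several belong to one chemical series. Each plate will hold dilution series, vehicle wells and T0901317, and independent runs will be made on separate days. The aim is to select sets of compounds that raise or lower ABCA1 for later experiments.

Sets will be fixed only after each ligand has been measured in our cells and medium. Literature class and scaffold can give the wrong direction, because close analogues favour different coregulator complexes. The reported inverse agonist BE1218, for example, can partially induce an astrocytoma ABCA1 reporter that its relatives GSK2033 and SR9238 suppress.

Responses will be expressed as 100 × (compound − vehicle)/(T0901317 maximum − vehicle), with negative values retained. Plateaus near 100 will define full agonists, lower positive plateaus partial agonists, and negative values suppressors. Membership will follow the response at the working concentration, and differences within replicate error will remain unranked. Dosing will start at or below 1 µM, since some ligands spuriously activate nanoluciferase reporters above that.

SRC1 recruitment to LXRβ by TR-FRET will provide supporting evidence. Efficacy will come from cells, because full recruitment can accompany partial induction. Non-recruiters will be retested against 3 µM 24-hydroxycholesterol for antagonism.

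Existing assignments rest on limited tumour-line evidence, so ours will be checked against endogenous transcripts and viability.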